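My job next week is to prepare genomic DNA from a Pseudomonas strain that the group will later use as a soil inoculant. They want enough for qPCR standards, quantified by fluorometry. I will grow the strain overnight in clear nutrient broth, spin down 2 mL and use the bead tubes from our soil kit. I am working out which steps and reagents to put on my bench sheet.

The words "soil inoculant" make me think about separating cells before lysis. When bacteria have just been mixed into soil, compost, sludge or sediment, bead-beating everything as it comes recovers less of their intracellular DNA on average. For those samples I would wash the cells off first, then return the solids for the first three materials and leave them out for sediment. Since the advantage varies by lab, I would also compare native 16S yield with that from washed material lysed whole.

But my cells will come straight from broth. The tube will hold no soil or other matrix, so there is nothing to separate them from. The pellet is already what those washes are meant to produce. Adding slow spins and transfers would only take time and give me chances to lose cells.

My sheet can therefore stay short. I will pellet the culture, remove the broth, resuspend in lysis buffer and bead-beat the whole pellet. Then I will purify the DNA, measure it and dilute it for the standards.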